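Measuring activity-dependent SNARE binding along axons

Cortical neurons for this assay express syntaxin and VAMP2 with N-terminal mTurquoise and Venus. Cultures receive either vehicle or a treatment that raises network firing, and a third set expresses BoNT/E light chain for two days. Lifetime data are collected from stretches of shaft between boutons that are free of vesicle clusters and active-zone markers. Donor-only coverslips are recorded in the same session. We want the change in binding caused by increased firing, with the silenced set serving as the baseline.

The silenced set is a suitable baseline for this assay. Such a baseline misleads when measurements include boutons, where the two uncleaved SNAREs remain associated, probably through the active zone. These regions contain only shaft. Their signal comes from post-fusion cis complexes, which nearly vanish after a day or two of blocked exocytosis, so ordinary subtraction is appropriate.

1. Draw regions by the same criteria in all three sets, with the treatment labels hidden. This keeps expectations about the result from influencing the selection.
2. Select cells with similar, near-endogenous acceptor expression, calibrated by immunostaining. Binding rises roughly linearly with acceptor level, so unequal expression could imitate a treatment effect.
3. Pool the photons within each region and fit two exponentials, near 0.5 and 3.5 ns. Thin axons are dim, and pooling makes the amplitudes more reliable.
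4. Unless the software models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), using the pulse interval T and that component's lifetime τ. This corrects for fluorescence carried over from earlier pulses. Divide the fast amplitude by the sum to obtain the bound fraction, A1.
5. Confirm loss of intact SNAP-25 by staining, and check that silenced shafts lie close to the donor-only value. A clearly raised value calls for a check of cleavage and timing, because existing cis complexes need time to clear.
6. Subtract the mean silenced A1 from the vehicle and treated values in the same preparation. This removes the small background and leaves the binding that depends on exocytosis.
7. Compare the corrected values across independent preparations, since regions from one coverslip are not independent replicates. Report the difference in percentage points, with its uncertainty, as a change in cis complexes along the shaft.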